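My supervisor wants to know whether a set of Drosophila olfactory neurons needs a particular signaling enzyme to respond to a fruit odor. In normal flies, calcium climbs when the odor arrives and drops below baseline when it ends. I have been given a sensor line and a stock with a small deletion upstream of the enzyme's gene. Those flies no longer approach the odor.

Poor attraction does not tell me that these neurons have lost the enzyme. An upstream deletion could spare some expression, and I might then wrongly call a surviving signal enzyme-independent. I will put the same sensor into a coding null and record it beside this stock and wild type. I will score the climb and the drop separately as fractional changes from baseline, since averaging could cancel them. I do not know whether the sensor's driver depends on this gene, so I will measure resting brightness first and, if the null is dim, lengthen exposures for it and its controls.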